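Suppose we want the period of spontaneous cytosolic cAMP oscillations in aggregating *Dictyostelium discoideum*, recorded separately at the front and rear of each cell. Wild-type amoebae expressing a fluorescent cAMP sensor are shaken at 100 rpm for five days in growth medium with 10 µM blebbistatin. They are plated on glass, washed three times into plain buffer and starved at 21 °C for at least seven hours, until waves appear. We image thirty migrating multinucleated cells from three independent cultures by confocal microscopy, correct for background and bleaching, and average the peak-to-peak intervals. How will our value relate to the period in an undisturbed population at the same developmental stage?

The obvious expectation is that we will measure about the normal period, roughly five to ten minutes depending on stage, with the same value at the front and rear. Each cell detects extracellular cAMP, makes and secretes more, adapts and then recovers. Its cytosolic pulses follow the waves passing through the population.

What could undo this is the preparation. Five days of shaking with a myosin II inhibitor produces large, multinucleated cells, and myosin II also helps to organize the rear of a crawling cell. Might these cells keep different time? For that to happen, the treatment would have to leave a lasting change in cAMP production, breakdown or adaptation, since those processes set the rhythm.

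There is little reason to expect a large change. Blebbistatin enlarges the cells by preventing cytokinesis, and its inhibition is reversible. Three washes and at least seven hours in plain buffer allow ample time for myosin to recover. Much of the aggregation signalling machinery is made during that starvation, after the drug has gone. The cells remain large, but cAMP diffuses across tens of micrometres in seconds, which is short compared with a cycle lasting minutes. We also record only migrating cells once waves have appeared, so relay is working, and any delay in development is covered by comparing at the same stage.

Size or altered polarity could affect crawling speed or the delay between the two ends. However, a steady delay shifts every rear peak equally and leaves the interval between peaks unchanged.

The straightforward expectation holds. Our average should approximate the period of an undisturbed population at the same stage, commonly around six or seven minutes during established aggregation, and the front and rear should agree.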